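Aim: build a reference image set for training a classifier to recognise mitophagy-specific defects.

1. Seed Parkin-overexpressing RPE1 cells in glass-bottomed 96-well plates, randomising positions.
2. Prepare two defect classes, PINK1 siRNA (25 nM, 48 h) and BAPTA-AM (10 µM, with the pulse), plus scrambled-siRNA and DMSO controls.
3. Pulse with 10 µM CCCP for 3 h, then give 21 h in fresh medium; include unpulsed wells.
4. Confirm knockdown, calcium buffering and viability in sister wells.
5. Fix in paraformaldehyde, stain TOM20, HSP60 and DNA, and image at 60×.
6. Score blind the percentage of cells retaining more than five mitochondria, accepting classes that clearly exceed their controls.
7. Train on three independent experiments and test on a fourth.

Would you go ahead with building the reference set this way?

The endpoint depends on control cells removing almost all their mitochondria. A depolarised RPE1 cell contains roughly a few hundred fragments, so reaching five or fewer requires around 98 percent clearance. Parkin arrives within about an hour, but wholesale removal generally takes roughly 12 to 24 hours. CCCP is reversible, and after washout, repolarised mitochondria resume degrading PINK1 within minutes. Some already tagged organelles will still be removed, and strong Parkin expression may carry many cells to completion, but survivors have 21 hours to recover. Even a cell clearing 90 percent would score as retaining mitochondria, potentially leaving controls and defects together near the ceiling.

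Other technical risks are better covered. Knockdown should last through the roughly 72 hours involved and is being verified. TOM20 can be lost through proteasomal degradation without mitophagy, but the matrix marker HSP60 guards against that misreading. Sister wells address gross toxicity.

The meaning of the classes is a separate problem. PINK1 depletion disables mitochondrial tagging while largely sparing general autophagy. BAPTA-AM, by contrast, becomes trapped and concentrated inside cells, potentially reaching many times its bath concentration, and buffers calcium signals needed for autophagosome formation and lysosomal fusion generally. Cells could therefore retain mitochondria because all autophagy is impaired. Confirming calcium buffering and viability would not distinguish these explanations, and a fourth experiment would reward the classifier for learning the same incorrect label.

The set should be built only after two changes. First, pilot the pulse in control and PINK1-depleted cells, keeping it if most controls fall to five or fewer mitochondria and otherwise extending CCCP exposure towards 24 hours. Second, treat BAPTA-AM as a general autophagy comparator, admitting it as a specific defect only if starvation-induced LC3 flux, measured with and without bafilomycin, remains intact. Inadequate clearance is a substantial but uncertain risk, while mislabelling the BAPTA-AM class is likely and more serious, because it could pass every planned check.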